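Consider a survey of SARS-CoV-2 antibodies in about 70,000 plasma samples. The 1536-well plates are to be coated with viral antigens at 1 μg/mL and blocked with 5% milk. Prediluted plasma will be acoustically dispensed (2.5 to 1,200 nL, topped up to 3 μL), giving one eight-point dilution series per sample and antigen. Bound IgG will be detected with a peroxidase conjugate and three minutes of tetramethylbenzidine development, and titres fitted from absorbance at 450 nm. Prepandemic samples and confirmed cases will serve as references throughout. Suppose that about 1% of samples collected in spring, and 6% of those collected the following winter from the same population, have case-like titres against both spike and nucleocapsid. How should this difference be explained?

The difference is best explained by infections between spring and winter. The share of the population with detectable antibodies rose about sixfold, or by five percentage points. Vaccination with spike alone would not produce this pattern, because these samples also react with nucleocapsid.

With nanolitre transfers and only three minutes of colour development, we might wonder whether variation between plates or runs could account for it. Such variation will shift individual titres somewhat and may change the classification of a borderline sample. However, each titre is fitted from eight points spanning a nearly 500-fold range, which limits the influence of one faulty transfer, and a sample must look like a confirmed case against two different antigens. Random error would also affect both seasons alike, and with thousands of samples in each it could not create a gap of this size.

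To explain the result, the assay would have to shift systematically in the winter runs, far enough to make about one negative sample in twenty look like a case on both antigens. A shift that large would also lift the prepandemic references, which are run throughout, and titres are judged against those references and the confirmed cases. Assay variation is therefore not a credible explanation. The survey shows a real rise in seroprevalence, from about 1% to about 6%, as the virus spread through the population.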